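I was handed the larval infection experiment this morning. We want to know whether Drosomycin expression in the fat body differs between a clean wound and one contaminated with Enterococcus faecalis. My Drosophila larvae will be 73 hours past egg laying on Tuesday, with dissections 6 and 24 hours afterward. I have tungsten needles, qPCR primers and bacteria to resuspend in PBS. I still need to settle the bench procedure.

My first thought was to prick them in the suspension, but larvae are pressurized, and in watery liquid I should expect gut and fat body to spill out however careful I am. That would ruin my target tissue. I will instead dip rinsed larvae briefly in bacteria at an OD600 of 10, then puncture them under mineral oil, where the coating still infects. Clean-wound and unwounded groups get clean oil. Everyone stays in oil on ice for ten minutes before feeding. Since this rests on bench experience, I will first check extrusion and overnight survival myself.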